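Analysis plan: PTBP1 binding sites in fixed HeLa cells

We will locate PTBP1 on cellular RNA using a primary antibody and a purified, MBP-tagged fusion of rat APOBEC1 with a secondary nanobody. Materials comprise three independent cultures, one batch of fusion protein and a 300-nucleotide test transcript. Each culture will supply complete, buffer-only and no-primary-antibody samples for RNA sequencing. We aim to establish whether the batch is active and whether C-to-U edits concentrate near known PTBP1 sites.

All editing will take place at about 20 mM final NaCl and 37 °C, in 20 mM Tris pH 7.5 with 5 mM DTT and RNase inhibitor. Physiological buffer risks a false negative, since 75 mM NaCl or 25 °C can each abolish the Sanger signal. Each component's salt will be tallied as stock concentration × added volume / reaction volume.

As outside results are inconsistent, we will first verify the limit at 20, 50, 75 and 150 mM, using 1.2 µM fusion and 0.1 µM transcript for 16 hours, with a no-enzyme control. Sense-strand T/(C+T) near 25% will indicate activity, while values under 5–10% will be treated as noise. A blank will prompt a salt and temperature audit before any repurification.

Cells will receive fusion, titrated around 1 µg/mL, in ice-cold PBS and be washed likewise to suppress premature editing. Two cold rinses in editing buffer will precede overnight incubation.

We will retain clusters shared by all three cultures, subtract buffer-only clusters, and test enrichment at known sites against the no-primary samples.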